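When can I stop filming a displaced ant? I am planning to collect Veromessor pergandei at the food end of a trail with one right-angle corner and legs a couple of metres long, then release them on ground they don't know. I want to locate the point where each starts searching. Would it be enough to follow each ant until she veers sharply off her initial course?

Stopping at the first sharp turn is customary, but on your trail it would cut off travel that is still directed. These ants set out on the outer leg's homeward bearing, swing roughly onto the inner leg's bearing, and scatter only after another turn. The first swing comes about half to three-quarters of the way to the corner, so run length is a poor guide to whether they are retracing.

Film beyond the second turn, for which five minutes should do. Break each track wherever it turns by over 60° for at least 20 cm, and take each piece's heading from its own beginning. Test the second pieces for a common direction with Rayleigh's Z = nr², where n counts ants and r is mean resultant length, remembering that small samples can miss one. If they are directed, compare the mean's 95% confidence interval with the bearings of the legs, corner and release point, and report its width.

Call a match to the inner leg reorientation. Put the probable start of search where headings scatter or lead back towards release.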